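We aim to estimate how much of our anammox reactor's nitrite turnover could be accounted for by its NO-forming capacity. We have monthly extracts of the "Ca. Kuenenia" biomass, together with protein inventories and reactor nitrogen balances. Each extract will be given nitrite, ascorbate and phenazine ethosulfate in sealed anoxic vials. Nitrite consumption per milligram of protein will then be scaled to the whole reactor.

All rates entering the estimate will come from unshaken vials. We will incubate 0.3 mL at 20–40 µg protein/mL in 20 mL vials for two to four hours and fit linear, blank-corrected slopes. The large headspace helps, probably by drawing off inhibitory NO. Although shaking might seem to assist that escape, it has been observed to lower activity, and any loss would carry into our capacity estimate. Evidence for this is limited, so we will reconsider if shaken replicates outperform static ones, each corrected with its own enzyme-free blanks.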